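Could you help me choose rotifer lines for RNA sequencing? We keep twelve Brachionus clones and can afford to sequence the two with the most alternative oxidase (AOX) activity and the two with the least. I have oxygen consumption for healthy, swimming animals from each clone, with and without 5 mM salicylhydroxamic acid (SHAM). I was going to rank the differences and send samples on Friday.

Unstressed, intact animals with AOX can consume two or three times more oxygen under SHAM or cyanide alone, an effect stress can abolish or reverse. Your ranking could therefore reflect stimulation. Evidence across labs is mixed, so check each clone for increases.

Before sequencing, pilot doses, then run vehicle, SHAM, cyanide (KCN) and both on every clone, matching solvent, pH and duration. Rank by rate(KCN) − rate(KCN + SHAM), adjusted for biomass. This selects for apparent AOX capacity, which depends on SHAM's specificity and does not measure everyday flux.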